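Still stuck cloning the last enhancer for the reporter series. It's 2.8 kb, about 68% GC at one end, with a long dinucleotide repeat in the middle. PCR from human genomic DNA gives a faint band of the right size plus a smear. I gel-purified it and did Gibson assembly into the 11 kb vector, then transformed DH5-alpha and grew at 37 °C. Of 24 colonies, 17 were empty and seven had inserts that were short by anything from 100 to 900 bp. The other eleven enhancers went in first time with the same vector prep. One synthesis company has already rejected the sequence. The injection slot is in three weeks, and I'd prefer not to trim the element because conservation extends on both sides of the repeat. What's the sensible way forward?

My bet is that the repeat is deleting in DH5-alpha, with PCR slippage or mispriming also supplying short inserts. With three weeks, I'd fix both at once.

- Transform NEB Stable or Stbl3, grow at 30 °C, include the small colonies and harvest before saturation.
- Order a BAC covering the locus today as a cleaner template. Meanwhile, try Q5 with GC enhancer or KAPA HiFi with GC buffer, using an annealing gradient. From the BAC, 20 to 25 cycles should do.
- The empties probably reflect too little good insert, so pool reactions and use a two- to threefold molar excess. If an overlap lies in the GC-rich end, move it outwards or use restriction ligation.

Sequence two or three short clones now. Losses within the repeat indicate slippage or instability, whereas losses at the GC-rich end point to PCR or assembly.

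Screen new clones by digest, then sequence the whole plasmid, including the final injection prep. A few repeat units' difference from the reference may be ordinary polymorphism.

If you have nothing by day ten, subclone a restriction fragment straight from the BAC, avoiding PCR. Try a vendor specialising in difficult sequences in parallel, and ask the core whether a finished construct could swap slots with this one.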